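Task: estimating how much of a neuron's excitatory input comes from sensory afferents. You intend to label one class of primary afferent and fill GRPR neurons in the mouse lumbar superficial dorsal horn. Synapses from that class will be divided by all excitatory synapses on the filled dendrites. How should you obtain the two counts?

Both counts come from postsynaptic puncta, so a synapse enters the fraction only when its marker is visible. On GRPR neurons, Homer is very faint at many synapses, despite brighter neighbours and normal Homer1 mRNA. A Homer-based fraction would probably describe only part of the input.

**Action.** Take both counts from PSD95-tagRFP, which shows sites that Homer barely marks, although their totals have not been directly compared.

1. Co-inject GRPR-CreERT2 mice intraspinally with AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) and AAV8.flex.GFP (2.58 × 10⁸), in 300 nl per site.
2. After four to five days, give 3 mg tamoxifen intraperitoneally, once or twice. Fix two weeks later.
3. On dendrites expressing both constructs, mark spine and shaft puncta with all presynaptic channels off.
4. Turn those channels on, confirm glutamatergic partners and identify the labelled afferents.
5. Check spine density against fill-only animals in case overexpression has altered it.

Report afferent-facing tagRFP puncta divided by all confirmed tagRFP puncta.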